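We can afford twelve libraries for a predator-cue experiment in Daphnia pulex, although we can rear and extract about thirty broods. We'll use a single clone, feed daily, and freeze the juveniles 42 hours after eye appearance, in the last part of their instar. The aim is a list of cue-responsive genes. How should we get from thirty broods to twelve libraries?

All thirty will be the same age, but they will be entering a developmental transition, where a little variation in pace produces very different expression. A small sample picked blindly can easily put more of the advanced ones in one group.

If those are your controls, transcripts that accumulate before molting will appear to be switched down by cue. Pooling would hide the imbalance for good.

Choose by molt phase, since sub-stages within an instar can affect expression more than the cue itself. Extract each brood separately, with similar sibling numbers. Run RT-qPCR on an aliquot for the premolt markers kkv and nvd1, normalize to stable reference genes, and send six treated and six control broods with matching levels. This prescreen is untested, though it should give comparable groups. Afterward, check the markers against the sequencing clusters, compare within a shared sub-stage, and fit a phase score from the two markers alongside treatment.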